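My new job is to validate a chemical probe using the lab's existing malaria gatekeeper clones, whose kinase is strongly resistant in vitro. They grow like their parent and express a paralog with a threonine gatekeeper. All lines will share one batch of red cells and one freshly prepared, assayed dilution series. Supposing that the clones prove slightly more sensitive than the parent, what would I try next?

People would first blame the drug stock, but a single verified series can't explain a difference between lines.

I'm more struck that my only evidence of a harmless edit is a normal end result. A second mechanism can deliver that while the first is faulty, much as a lipid tether keeps a poorly polymerising lamin protein in its usual place at the edge of the nucleus.

The paralog could be my tether. Gatekeeper mutants can lose half their activity and still grow well, apparently by drawing on another kinase. With its small gatekeeper, this one may also bind the probe, turning expected resistance into sensitivity. Calling the probe off-target would be premature.

I'd measure phosphorylation of a separate substrate by both versions of the target, normalised to protein, and test the probe on the paralog. Then I'd replate with a paralog-selective inhibitor, a second target inhibitor that the mutant resists and the paralog escapes, and an unrelated drug. If only the first shows hypersensitivity, I'd report probable compensation, with the probe's target in wild type still unresolved.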